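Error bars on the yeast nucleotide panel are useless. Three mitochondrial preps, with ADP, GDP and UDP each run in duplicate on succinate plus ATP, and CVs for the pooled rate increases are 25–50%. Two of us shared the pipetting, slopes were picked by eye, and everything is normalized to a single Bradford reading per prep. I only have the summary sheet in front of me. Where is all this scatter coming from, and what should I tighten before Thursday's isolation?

My best bet is differences between preps, compounded by the single Bradford reading, but pooled CVs can't establish that. If your sheet lists duplicates, compare them. Close pairs with all three nucleotides shifting together implicate the prep or protein value, while pairs more than about 10 to 15% apart implicate slopes, handling or run order.

I'd tighten things in this order:

1. Express the GDP and UDP increases as fractions of the same prep's ADP increase, which cancels protein error. Record respiratory control too, since similar ratios with different rates per milligram point to the Bradford.
2. Reread the traces blind, using regression over a fixed window, such as 30 to 90 seconds after addition. Subtracting two similar slopes magnifies small errors.
3. Check whether high GDP values came from a prep's first trace, when the increase with 1 mM GDP can be several times the later ones. Shuffling won't cancel that. On Thursday, run GDP first, report it separately, and start the panel once two consecutive GDP responses agree.
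4. Have one person pipette, gently mixing the stock before each aliquot and using a cut tip. Within the panel, shuffle the nucleotide order, and run ADP first and last to catch aging.
5. Run the Bradford in triplicate at two dilutions, including any frozen leftovers from the old preps.

Before Thursday, both of you should independently read the same six traces, which tests slope picking in half an hour. For the figure, average the duplicates, keeping any opening GDP trace separate, and show each prep as a point (n = 3). If scatter persists despite tight duplicates, add preps.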